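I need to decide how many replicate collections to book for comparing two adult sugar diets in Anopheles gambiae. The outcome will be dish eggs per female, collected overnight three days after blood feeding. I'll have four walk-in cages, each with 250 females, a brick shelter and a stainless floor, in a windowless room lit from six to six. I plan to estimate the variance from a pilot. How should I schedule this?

Before estimating a variance, I should ask what is varying. My count combines how much the animals produce with how often they deliver it to one small place. If a much bigger surface competes for their attention, the count runs low, and replication can't remove that bias.

In darkness, these mosquitoes often lay on shiny floors, probably because they look wet. My pilot would partly measure dish finding. I could book the wrong number of cohorts, and later mistake a difference in capture for an effect of diet.

The first slots must therefore go to setting up a dim, all-night lamp on each dish, with the dish placed beside the shelter before dusk. I'll rotate a few faint settings and no lamp among the cages. Eggs from cleaned, marked patches, scaled to the floor area, will let me calculate capture as dish eggs over dish plus floor eggs. I'll take the lowest setting with high capture and use it for both diets. Only then will I run the pilot and fix the replicate number, with every dish lit until morning.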